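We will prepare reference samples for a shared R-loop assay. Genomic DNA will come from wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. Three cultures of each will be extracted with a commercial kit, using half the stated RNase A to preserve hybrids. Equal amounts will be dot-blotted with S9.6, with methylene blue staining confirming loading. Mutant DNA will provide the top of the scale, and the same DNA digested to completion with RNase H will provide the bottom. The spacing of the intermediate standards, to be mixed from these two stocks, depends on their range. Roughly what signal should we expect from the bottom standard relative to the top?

Should the bottom standard be blank? It would be if hybrids were the only thing S9.6 bound in these samples. But the antibody also binds double-stranded RNA, and RNase H leaves that intact. Complete digestion therefore removes only the hybrid share of the signal.

Is enough RNA likely to survive extraction? I think so. Bacterial lysates contain far more RNA than DNA, much of it structured. Duplex RNA resists RNase A at higher salt, and you are halving the enzyme. A kit column need not remove what remains. Would methylene blue reveal it? No. It reports total nucleic acid, and a small RNA fraction could bind plenty of antibody.

Could the wild type tell me the floor? Not reliably. Losing both topoisomerases changes supercoiling, growth and transcription, so the mutant may carry a different amount of paired sense and antisense RNA. Overproducing RNase HI also changes the mutant's physiology. A weak signal from either strain would not prove that the mutant's signal is all hybrid.

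What about the antibody binding ordinary DNA? That binding is weak, so I expect little from it. Incomplete digestion is excluded by your design. Surviving RNA is the risk that remains. It would sit in both stocks and every mixture, compressing the scale.

As prepared, I would expect the bottom to retain a substantial fraction of the top signal, plausibly half or more. I am moderately confident that it will be well above blank, but the fraction is a guess. I would treat the mutant DNA with RNase III in magnesium buffer, repurify it, and then split it for mock and RNase H digestion. That should bring the bottom much closer to background. Blot a dilution series of those two stocks before fixing the intermediate spacing.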